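A short catheter tube implanted under a mouse's skin becomes plugged with tissue and immune cells. Bacteria inside can then survive an otherwise effective antibiotic, probably because little reaches them. Any negative result is ambiguous when the treatment has a barrier to cross.

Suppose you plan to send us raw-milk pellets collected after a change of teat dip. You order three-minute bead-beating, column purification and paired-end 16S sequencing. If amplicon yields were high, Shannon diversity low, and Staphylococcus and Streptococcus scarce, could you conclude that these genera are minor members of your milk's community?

That inference treats a faint response as a small population, although protected targets also respond faintly. Cell walls may shelter DNA from our beads much as the plug shelters bacteria, so you could be dismissing common organisms.

Beating alone can lower both genera's shares and diversity at no obvious cost in yield, probably by leaving cells unbroken. Results vary between facilities, so request replicate extractions with and without our pretreatment: 30 minutes in lysozyme and mutanolysin, then 30 in proteinase K, before beating. If walls are hiding these genera, their shares should rise. Simply ordering harder beating may not improve accuracy. Ask us to compare gentle and hard settings on a whole-cell standard containing both genera, Gram-negatives and Corynebacterium, and to use the one nearest its known composition.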